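How much of a ranking belongs to the test? Today I read that most vaginal isolates of the yeast Candida albicans look harmless to cultured cells in serum-free DMEM medium, where they scarcely make invasive filaments. The reference strain performs regardless. In another medium, RPMI, most cause measurable damage.

Then I read about grid cells, the brain's position-mapping neurons. Recordings show a cleaner doughnut-shaped activity pattern than non-oscillating simulations if one samples the most active moments, probably because those are reliable only in recordings. Random sampling flips the order. Each time, equal handling suits the contestants unequally.

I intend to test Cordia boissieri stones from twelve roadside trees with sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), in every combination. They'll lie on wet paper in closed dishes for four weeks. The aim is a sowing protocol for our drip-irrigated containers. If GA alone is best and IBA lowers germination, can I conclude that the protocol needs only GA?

I too would be ranking different candidates under one condition, to the benefit of those it fits. Wet paper is my DMEM or sampling rule, and GA alone my ever-obliging reference strain. IBA may go moldy only where nothing dries, and GA probably needs an opened endocarp once water drains past it. I could overrate GA and wrongly condemn the rest.

So I couldn't conclude that. On limited evidence, this species' ranking can reverse in soil, with the apparently harmful step part of the winning recipe. I'll carry forward 95% acid for 120 minutes, neutralizing and washing, then 100 mg/L GA for 24 hours, then 3% IBA powder, drying between treatments. It will face untreated seed, the single treatments and acid plus GA under our drippers, about 70 stones each, for at least two months before I delete any step.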